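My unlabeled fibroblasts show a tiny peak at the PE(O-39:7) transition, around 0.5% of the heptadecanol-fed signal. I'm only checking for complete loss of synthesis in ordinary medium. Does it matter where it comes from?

No, not for that purpose. A background of 0.5% gives you about a 200-fold window, which is plenty to distinguish normal synthesis from essentially none. It's probably a little natural odd-chain ether lipid from the cells or serum, or an overlapping species such as diacyl PE(38:7), and you'd handle either the same way.

- Include unlabeled wells for each cell line, in the same medium and serum lot, because the background may differ between lines.
- Integrate the same retention window throughout, normalize to internal standard and protein, and subtract each line's unlabeled value.
- Run heptadecanol-fed normal fibroblasts in each batch to show that labeling worked. Put a solvent blank after them so that carryover can't pass for residual synthesis.

Complete loss should look like no increase over that line's own unlabeled wells, so don't expect the peak to vanish. With at least three unlabeled replicates, their mean plus three standard deviations is a reasonable working cutoff, and you can report anything below it as no detectable incorporation.

The source would only be worth chasing if you later needed to measure residual synthesis of around 1% of normal.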